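Treatments meant to abolish an activity often just reduce it, and the right conditions can make the remainder large.

To silence an unwanted anion current in neutrophils, physiologists replace chloride with bulky gluconate and keep the cells from swelling. But gluconate still passes through the channels, and exchanging the cell's contents with the recording pipette activates them anyway. Outward currents read high.

Similarly, a plant hormone receptor redesigned to recognise a new chemical still responds weakly to the hormone, probably because its pocket keeps some affinity. High doses therefore trip a switch that was supposed to ignore them. In both cases, an assumed zero yields a signal when pushed.

Exercise

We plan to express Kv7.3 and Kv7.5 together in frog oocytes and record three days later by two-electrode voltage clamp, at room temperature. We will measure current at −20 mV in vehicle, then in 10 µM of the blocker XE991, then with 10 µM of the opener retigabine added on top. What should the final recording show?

Solution

Answering "almost no current" assumes that inhibition is total. Any activity that escapes is available for a stimulus to enlarge. Unblocked channels correspond to the remaining anion pathway or hormone response, and retigabine supplies the push. Suspect a sizeable current, easily mistaken for action on another target.

In transfected cells, 10 µM XE991 can leave roughly half of Kv7.3/7.5 current, and retigabine can lift it above baseline. Kv7.4, which is over 80% blocked, barely recovers. Results vary between laboratories, so test this in your oocytes. Measure the fraction surviving XE991, and run Kv7.4 alongside. Calculate recovery as current regained with retigabine divided by current lost to XE991, where one means full rescue. Invoke another target only if rescue survives verified, near-complete block.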